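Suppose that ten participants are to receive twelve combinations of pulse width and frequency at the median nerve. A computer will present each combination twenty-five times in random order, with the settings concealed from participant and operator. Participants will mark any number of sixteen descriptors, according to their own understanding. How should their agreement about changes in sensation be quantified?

Cueing by the operator is a natural worry, but an operator who cannot see the settings cannot signal them.

More consequential is that each observer supplies the mapping from experience to response. If mappings differ, equivalent changes appear in different variables, and variable-by-variable correlation confounds the mapping with the experience.

Here the variables are descriptors. A step in frequency may raise "vibration" in one participant and "tingle" in another, so word correlations can suggest little agreement where there is much. Removing descriptor baselines leaves this mismatch intact.

The solution is to correlate distances between stimuli, each calculated within one participant's word usage. Tabulate selection proportions from perceived trials. Apply principal component analysis to each participant's centered, unstandardized table, retaining 95% of the variance, and compute the 66 Euclidean distances between different stimuli. Average Pearson's r across the 45 pairs of participants. Compare this with chance by shuffling each person's stimulus labels, moving matrix rows and columns together.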